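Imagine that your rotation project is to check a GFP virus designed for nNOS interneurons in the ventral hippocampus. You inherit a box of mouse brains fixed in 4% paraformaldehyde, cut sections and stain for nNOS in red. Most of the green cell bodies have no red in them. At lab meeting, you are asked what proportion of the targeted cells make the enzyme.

You cannot say yet, because that fixative can hide nNOS from antibodies. You need weaker fixation as well as less time. Fix fresh tissue briefly in 1% paraformaldehyde alone, then count the percentage of green somata containing red in each mouse. You might find twice as many. The evidence is sparse, so stain both preparations together and see. Don't dismiss newly red pyramidal cells as background, because they make nNOS too. Finally, follow the green processes. Some stain when their cell bodies do not, so even your improved count is a floor.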